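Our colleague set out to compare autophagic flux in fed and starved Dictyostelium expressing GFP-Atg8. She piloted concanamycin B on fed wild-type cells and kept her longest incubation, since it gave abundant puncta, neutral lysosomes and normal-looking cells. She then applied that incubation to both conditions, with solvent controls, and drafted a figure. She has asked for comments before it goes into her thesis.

The pilot shows that the drug works and that fed cells tolerate it. It does not show that the added puncta depend on autophagy. Concanamycin disturbs other processes, and GFP-Atg8 can mark aggregates or unrelated membranes. Solvent controls cannot remove puncta that the drug itself creates, so the figure may overstate flux, perhaps unequally in the two conditions.

The essential revision is to let an autophagy-null strain set the longest permissible incubation.

She should express her reporter in a matched atg1 knockout, since a partially defective mutant would not serve. Both strains, fed and starved, should receive drug or solvent for 30, 60, 90 and 120 minutes. About 200 cells per group and time, across three independent experiments, is a reasonable target. Starved knockouts need particular attention to viability. Parallel cells loaded overnight with FITC-dextran and TRITC-dextran will show inhibition as yellow compartments.

For every combination, she should calculate Δ as mean puncta with drug minus mean puncta with solvent. Existing aggregates in the knockout then cancel out. The earliest acceptable time has impaired lysosomes and a reproducibly positive wild-type Δ. The cutoff comes when knockout Δ departs from zero, or earlier if counts level off or cells decline. That cutoff holds even if it costs her signal and leaves lysosomes partly acidic.

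One time within those bounds must suit both conditions. She should test it directly, confirming that the confidence interval for knockout Δ excludes effects that would change her conclusion. If none qualifies, she needs another dose or inhibitor. An EDTA-free protease inhibitor cocktail, timed by the same procedure, should provide a second check.

The revised figure should give log2(drug mean/solvent mean) per experiment, alongside Δ and both means, because starvation may raise the baseline and so lower the ratio. The legend should call the flux relative and acknowledge that induction of genuine autophagy by the drug remains untested.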